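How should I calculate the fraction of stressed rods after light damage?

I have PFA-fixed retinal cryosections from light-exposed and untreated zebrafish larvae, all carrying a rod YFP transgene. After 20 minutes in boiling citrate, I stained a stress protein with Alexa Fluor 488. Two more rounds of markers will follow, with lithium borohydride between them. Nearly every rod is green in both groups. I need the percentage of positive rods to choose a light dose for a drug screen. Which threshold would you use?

Normally you would threshold the green channel and divide positive rods by total rods, trusting the boil to have removed the reporter. That could simply count YFP. Hot citrate can quench GFP, yet YFP and DsRed can outlast both heat and borohydride. Your entire rod signal might be reporter, so the percentage is currently undetermined. Even filling of the cell settles nothing, since cytosolic YFP and a cytoplasmic target look alike.

1. Image unstained transgenic sections before and after your exact treatment, at your staining exposure. Include a treated non-transgenic sibling to establish autofluorescence. The evidence for survival is qualitative and varies between labs, so check your line.
2. Unless YFP falls to that background, reserve green for identifying rods in every round and restain fresh sections with the stress protein in far-red. This is the change that matters most. Staining non-transgenic siblings with a rod antibody alongside also works.
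3. Prepare no-primary controls from the same reporter line for both groups. Accept only signal that disappears without your validated primary.
4. Put weak targets early and persistent labels last. If primaries share a host, use secondaries only in round one and direct conjugates afterwards.
5. Test inactivation for each dye. Lithium borohydride at 1–2 mg/ml for 30 minutes under white light bleaches CoraLite dyes but may only reduce Alexa Fluor 488 and 647. Alexa Fluor 555 resists it, so use citrate at 60°C for 20–30 minutes. Image afterwards for carryover, and align rounds on DAPI.
6. Outline rods using YFP and set the far-red threshold from the no-primary controls. For each larva, calculate 100 × rods above threshold ÷ all rods counted.

Choose your light dose from those percentages. The green counts could sit near 100% at every dose and conceal a real response.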